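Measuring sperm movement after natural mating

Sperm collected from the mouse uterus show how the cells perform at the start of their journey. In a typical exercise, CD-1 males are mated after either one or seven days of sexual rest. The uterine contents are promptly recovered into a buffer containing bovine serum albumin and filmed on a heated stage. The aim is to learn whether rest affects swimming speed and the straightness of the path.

The chamber wall largely determines whether this comparison means anything. Albumin protects epididymal sperm from adhering to glass, but expect around three in four fresh ejaculated sperm to attach by the head. Because their flagella continue beating, they can enter the averages as motile cells with little forward progress. Incubation frees only some, and these emerge hyperactivated.

Prepare a nonadhesive chamber instead. Immerse warm, clean slides and coverslips in molten 0.5–1% agarose made in water, and let them drain and dry. Set the coated sides facing each other about 100 µm apart, rehydrate with medium at 37°C, and remove the excess.

This coating is borrowed from general practice and must be validated with fresh ejaculated sperm. Load portions of one sample onto coated and uncoated glass, and classify motile cells as free, sometimes attached or always attached. Proceed when the last two classes total about a tenth or less and beating remains vigorous. Film at a uniform, early time, analyse free tracks, and report attachment per male. If groups differ in attachment, repeat the analysis with all tracks.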